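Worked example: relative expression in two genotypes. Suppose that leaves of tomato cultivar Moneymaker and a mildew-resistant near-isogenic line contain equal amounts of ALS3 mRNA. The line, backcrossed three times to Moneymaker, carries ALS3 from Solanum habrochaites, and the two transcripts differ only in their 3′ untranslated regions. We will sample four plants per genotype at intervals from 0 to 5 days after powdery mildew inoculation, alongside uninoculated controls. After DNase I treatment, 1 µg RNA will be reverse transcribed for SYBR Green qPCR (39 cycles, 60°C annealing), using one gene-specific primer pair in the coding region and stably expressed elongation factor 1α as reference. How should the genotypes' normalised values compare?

With an allele from a wild relative, the first thing to consider is whether your primers recognise both versions. A mismatch near a primer's 3′ end could delay amplification by several cycles and make Moneymaker appear to lack expression. Here, however, the transcripts differ only in their 3′ untranslated regions, and both primers sit in the coding region. The binding sites and amplicon are identical, so annealing at 60°C, amplification efficiency and SYBR Green signal per product will be the same.

Reverse transcription is the step that could encounter the differing sequence. If you prime with oligo(dT), the enzyme must cross the untranslated region before reaching your amplicon. To create even a twofold difference, one version would have to halve the number of cDNAs getting that far. That would take a substantial length difference or unusually obstructive structure, and nothing here suggests either. Random priming would make it less relevant still.

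The remaining handling treats both alleles alike. DNase I and its inactivation have no reason to damage one coding sequence preferentially. Fungal RNA could make up more of the 1 µg from susceptible Moneymaker as infection proceeds, but it dilutes tomato ALS3 and tomato elongation factor 1α together, so normalisation cancels it.

You should obtain essentially equal normalised values in the two genotypes at matched times and treatments, giving a ratio near one and a ΔΔCt near zero. The design should report the equal mRNA amounts faithfully as it stands.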